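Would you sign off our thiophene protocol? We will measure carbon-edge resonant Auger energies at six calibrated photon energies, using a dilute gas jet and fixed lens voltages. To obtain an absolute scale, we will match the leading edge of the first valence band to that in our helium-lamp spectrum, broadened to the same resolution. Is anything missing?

Sample charging, the usual worry with electron energies, can be set aside for a continually renewed dilute gas. However, you are matching the boundaries of two distributions produced in different ways. An apparent boundary depends on how the components are weighted, so it can move while every component stays put.

Your edge is made of vibrational lines, whose weights can change as the nuclei move in the core-excited state. If the origin weakens, edge matching will make your binding energies too low and kinetic energies too high. For thiophene this is a suspicion, based on a similar ring.

You can settle it by comparing whole envelopes. Overlay each isolated one-hole band on your calibrated direct spectrum at all six energies, leaving height and offset adjustable. Replace edge matching with a recognisable peak in whichever band is best preserved, whether or not it is the sharpest. Read that peak's direct binding energy, subtract it from the photon energy, and shift the spectrum to put the peak there.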